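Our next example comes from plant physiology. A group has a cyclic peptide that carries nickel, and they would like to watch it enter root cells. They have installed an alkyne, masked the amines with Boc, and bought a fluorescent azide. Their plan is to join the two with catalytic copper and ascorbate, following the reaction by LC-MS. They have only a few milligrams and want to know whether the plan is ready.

The words a peptide chemist hears are "carries nickel." Known binding of any transition metal is your cue to supply a copper ligand from the beginning. You might think the Boc groups have dealt with that, but the amides and other donor groups are still there. Because peptide greatly outnumbers copper, they may soak up the catalyst, and you can recover nothing but unreacted alkyne.

So premix copper(I) iodide with 2,2′-bipyridine. Try 0.2 equivalents of each with 0.4 of sodium ascorbate, treating those amounts as provisional. Add them under argon to roughly 8 mM peptide in DMF containing two equivalents of azide. Give it two hours at room temperature, take a sample, and go to 60°C if it is slow. You want the alkyne peak to give way to a peptide that absorbs like the dye and weighs as much as both partners combined. Only then do you purify and deprotect.

This advice rests on little evidence, and not every laboratory meets the problem. Test your own substrate in two tiny reactions, one with ligand and one without.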